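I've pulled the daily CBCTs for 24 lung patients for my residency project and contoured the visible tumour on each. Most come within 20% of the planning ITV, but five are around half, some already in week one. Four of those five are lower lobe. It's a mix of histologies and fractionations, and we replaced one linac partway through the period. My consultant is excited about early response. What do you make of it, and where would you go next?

I suspect motion and imaging explain most of this, especially if the new linac scans in around six seconds. The ITV covers the whole breathing excursion, but briefly occupied positions appear in few projections. With large, exhale-weighted motion, a fast scan can show little beyond the tumour at exhale, even over a full breath. This loss sets in abruptly, which could explain five mostly lower lobe outliers. Halving in week one would be unusual, except in small cell disease.

I would go in this order.

1. Check fraction one. If the volume is already half, it cannot be radiation response. Plot each patient against their own first CBCT on the same protocol, since true regression should be progressive.

2. Tabulate linac, protocol and scan duration, looking for a step at the replacement.

3. Plot the CBCT to ITV ratio against 4DCT excursion for all 24, and compare with the exhale GTV and average CT volumes. Look for a drop to about GTV size once peak-to-peak travel exceeds tumour diameter, though that threshold is uncertain in patients. Mainly craniocaudal shortening suggests motion, while shrinkage in every direction suggests response.

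4. Recontour the five and some controls with a fixed lung window and a second observer blinded to date. Check histology, prior chemotherapy and resolving atelectasis too.

5. For anyone still having fast scans, add a same-session 60-second CBCT. If the volume returns, the loss was artefact.

If shrinkage survives those checks, confirm it on repeat 4DCT or diagnostic CT where available, and don't reduce margins on CBCT alone. Tell your consultant now that five mixed cases can only suggest a hypothesis, but that explaining the discrepancy would make a good project either way.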